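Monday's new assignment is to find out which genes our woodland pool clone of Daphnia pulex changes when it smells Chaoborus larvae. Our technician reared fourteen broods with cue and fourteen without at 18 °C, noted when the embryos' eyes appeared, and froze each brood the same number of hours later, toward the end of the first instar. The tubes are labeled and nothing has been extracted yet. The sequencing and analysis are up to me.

Samples like these are made by stopping a clock while each brood moves through its molt cycle at its own pace. At freezing, some may have switched on the premolt program while others have barely begun. That can shape the transcriptome more strongly than the predator does. If the slower broods are mostly in the cue group, I would mistake genes that haven't risen yet for repressed ones, and fourteen replicates would only make me more confident in the error.

I won't pool anything, then. Each brood gets its own extraction and library, with sibling numbers kept similar. My readout of phase will be chitin synthase 1 (kkv) and neverland1 (nvd1), which both go from low to high as the molt approaches.

Ideally I sequence every good extract. If money is short, I can measure both markers in aliquots by RT-qPCR against stable reference genes and submit cue and control broods that match, though that shortcut is untested.

Once counts arrive, I want a principal component plot of the 500 or so most variable genes, with marker levels painted on. I must draw sub-stage boundaries from that plot, because the evidence comes from just one clone and timing shifts with genotype and temperature. No split means no exclusions. Otherwise I count cue and control broods per sub-stage, compare only where both are replicated, and write down the imbalance and what I left out.

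Even matched broods will differ a little. I'll define phase as the first principal component of variance-stabilized kkv and nvd1 counts. Having one time point, I needn't regress out stage. Then a likelihood-ratio test asks whether `~ phase + treatment` fits each gene's counts better than `~ phase`.

Last come the checks. The groups' scores must overlap, or the two effects are inseparable. I'll see how far adjustment moves the fold changes, inspecting cuticle and protease genes without deleting them. I'll also analyze phase as an outcome, since adjusting would erase any delay caused by the cue.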